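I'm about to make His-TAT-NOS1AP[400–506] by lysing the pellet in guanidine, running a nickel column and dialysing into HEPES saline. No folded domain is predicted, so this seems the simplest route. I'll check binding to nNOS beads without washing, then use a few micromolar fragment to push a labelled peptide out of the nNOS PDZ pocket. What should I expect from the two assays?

Expect convincing bead binding but little displacement. Denaturing preparations of this fragment bind only about threefold more weakly than native ones, while competing for the pocket about thirtyfold more weakly. The ExF anchor likely hides the defect on beads, though assay format may contribute. Switch to an established native purification with lysozyme lysis, then titrate the product in competition fluorescence polarization. Fitting with the probe's affinity for your nNOS batch should give a competition constant near 1 µM. Use that native batch for the displacement, and as the benchmark for any guanidine material.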